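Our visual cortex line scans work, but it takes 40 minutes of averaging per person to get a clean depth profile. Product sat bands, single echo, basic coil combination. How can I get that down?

I'd start with the reconstruction, because you can test it on existing raw data. Prewhiten the channels using a noise scan, then weight them by their sensitivity at your cortical patch, since sum of squares lets distant coils add noise. Next, try NORDIC-style thermal denoising before combination. Check ten-minute subsets against the remaining undenoised data, as denoising can remove weak responses or blur the profile.

Then compare phase-encoded images with the sat bands on and off. Signal surviving outside the strip brings its physiological noise into your line. Product bands have soft edges, so they can leave a line far wider than the gap while also saturating its centre. The best gap varies between set-ups, so step down from slightly above your intended width, overlapping the bands only while temporal SNR stays adequate. Adjust their flip angle and local shim, and if leakage remains substantial, consider thin, sharp inner bands plus thick outer ones, which need pulse programming and more SAR.

For new scans, add three to five echoes, spanning roughly 6 to 40 ms at 7T or longer at 3T, and combine them with T2* weighting. They often fit within the existing TR. Use the Ernst angle, record pulse and breathing for regression, and place the line using a quick localiser. If you only need amplitudes, 15 to 20 second blocks of flickering checkerboard are efficient.

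Time falls with the square of SNR, so a 40% gain halves it, making 20 minutes a sensible target. If you're still short, try a close-fitting surface array or coarser depth bins. If longer averaging barely helps, suspect motion and align runs on the cortical surface first.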